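A hasty reader takes every glowing band on an RNA-protein blot for RNA crosslinked to protein. After all, the nitrocellulose is supposed to let free RNA through. Yet some membranes keep RNA that was never crosslinked, for unknown reasons. Omitting the crosslinking exposes this, and that test travels well: disable the intended attachment and see what stays.

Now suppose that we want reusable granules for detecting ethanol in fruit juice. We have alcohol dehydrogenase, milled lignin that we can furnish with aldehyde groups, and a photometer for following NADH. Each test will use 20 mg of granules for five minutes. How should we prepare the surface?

We are again asking a solid to hold something by one route only, although a large surface can supply countless weak contacts. Our aldehyde bond stands where the crosslink stood, and lignin where the membrane did. The mechanisms may differ, but retention could flatter us in the same way. We could capture nearly all the enzyme and still have granules that barely respond.

What the blot cannot tell you is that adsorption here may destroy activity. Keeping aldehydes scarce sounds gentle, but on lignin it can cost most of the activity, probably by leaving hydrophobic backbone exposed. The evidence comes from one dehydrogenase, so start at about 1.5 mmol/g and compare a lower density, both at 5 mg of protein per gram. Quench a portion with borohydride before adding enzyme to test for adsorption. Then choose by activity per gram of washed granules.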